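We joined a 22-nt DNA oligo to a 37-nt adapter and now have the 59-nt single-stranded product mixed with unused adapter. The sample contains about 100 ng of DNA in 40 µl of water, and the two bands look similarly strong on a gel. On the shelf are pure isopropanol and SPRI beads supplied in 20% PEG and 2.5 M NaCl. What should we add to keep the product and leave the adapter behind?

Shorter strands need more alcohol to bind, so adding plenty indiscriminately cannot guarantee either recovery or separation. At 7.5% PEG, half binding occurs near 39% isopropanol for this product and 48% for the adapter. Choosing 41% should therefore retain roughly four-fifths of the product but only a tenth of the adapter.

Beads must occupy 7.5/20 = 0.375 of the final volume V, and isopropanol occupies 0.41. The sample fills the remainder, so V = 40/0.215 = 186 µl. Add 70 µl of beads and 76 µl of isopropanol. Mixtures can deviate, so check the eluate by electrophoresis.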